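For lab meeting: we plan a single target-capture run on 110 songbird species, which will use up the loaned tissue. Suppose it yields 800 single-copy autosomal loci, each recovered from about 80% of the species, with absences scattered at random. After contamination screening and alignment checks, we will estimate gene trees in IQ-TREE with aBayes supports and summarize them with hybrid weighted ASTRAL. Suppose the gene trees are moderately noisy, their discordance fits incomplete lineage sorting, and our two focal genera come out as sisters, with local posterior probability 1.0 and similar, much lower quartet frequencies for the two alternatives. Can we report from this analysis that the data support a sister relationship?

The tissue will be gone after this run, so I need to know whether anything other than shared ancestry could pull these two genera together. Missing data comes to mind first. Each locus has about 88 of the 110 species, and a given quartet is complete at roughly 0.8 to the fourth power, or 41%, of loci. That leaves about 330 gene trees per quartet. Because absences are random, the three possible resolutions are judged on the same footing, with plenty of information.

Noisy gene trees could matter more. However, hybrid weighting reduces the influence of quartets with weak support or long terminal branches, and aBayes values are suitable input. Unsystematic error mostly flattens the three frequencies towards a third each, which would erode the winning resolution's lead. A shared bias, such as similar base composition, could favour one pairing, but it would have to dominate across hundreds of loci to create this margin, and nothing described points that way. Contamination, misalignment and paralogy are addressed by the screening and the use of single-copy loci.

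Could gene flow be responsible? Introgression between non-sister lineages usually raises one alternative above the other. Here the alternatives are similar and both much lower, as expected from incomplete lineage sorting around a real internal branch. That symmetry cannot exclude every history of hybridization, but it gives me no reason to abandon the model under which ASTRAL is consistent.

I would hesitate over a posterior of 1.0 alone, since many loci can make a small quartet excess look decisive. Here, though, the excess itself is large, so the support does not rest merely on the number of loci.

I see little risk that this grouping is an artefact. We can go ahead as planned and report that the data support a sister relationship among the sampled taxa, giving the posterior and the three quartet frequencies.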